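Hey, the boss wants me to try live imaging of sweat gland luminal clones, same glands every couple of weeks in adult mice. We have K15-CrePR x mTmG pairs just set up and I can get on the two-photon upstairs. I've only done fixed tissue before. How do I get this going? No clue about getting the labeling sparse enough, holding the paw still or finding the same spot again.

Plan to induce your mice as pups and image them as adults. K15-CrePR tends to be luminal-specific at postnatal days 5 to 9, whereas even a short adult pulse can also mark myoepithelial cells. This may not hold in every colony, so check it in your pilot.

While the crosses grow up, put a spare mTmG adult on the two-photon and see whether you can resolve coil cells at all. Depth is the main risk, because thick pad skin scatters badly. Try the toe tips and smaller hind pads with a long working distance 20x or 25x water objective, at 920 to 940 nm for GFP and collagen second harmonic, and around 1,040 nm if Tomato is weak. Take 2 µm steps at the lowest usable power. Get pup dosing and repeated anesthesia onto your animal protocol now, too.

For sparse labeling, try single RU486 doses in oil within that window, at three levels scaled to pup weight, with two mice each plus oil-only controls from a separate litter for leak. For comparison, give a few adults roughly 0.1, 0.5 or 2 mg intraperitoneally at seven to eight weeks. Check fixed pads two weeks after dosing, using K8 and SMA to confirm identity. You want one green cell or small cluster at most in most coils. Keep RU486 away from your breeders, as it ends pregnancies, and remember that treated pups can expose their mother.

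Use 1 to 2% isoflurane with a heat pad and eye ointment, and keep sessions under an hour. Bed the paw sole up in silicone putty, tape the ankle, and lower a rigidly mounted coverslip onto a drop of gel until it just touches. Fixing the paw holder separately from the body removes most breathing motion. If capillary flow stops, you're pressing too hard.

To find your way back, photograph the pad, keep the putty mold, and take a tiled overview each time. The pattern of duct openings is your map, and you can follow each duct down to its coil. Prove you can relocate five to ten glands two days apart before starting the series. Clones may expand as the gland develops, so use the first adult session as your baseline. Luminal cells turn over slowly, so plan on months, and expect membrane GFP to make touching cells hard to count.

If the coils are too dim, a brighter cytoplasmic tdTomato reporter such as Ai14 is the next thing to try, rechecking specificity. Failing that, cleared pads at fixed chase times will still give you clone sizes.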